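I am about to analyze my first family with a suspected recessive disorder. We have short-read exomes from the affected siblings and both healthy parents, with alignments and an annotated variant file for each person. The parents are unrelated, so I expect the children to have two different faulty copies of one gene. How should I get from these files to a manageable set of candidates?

Let the children define the candidates. It is tempting to demand a paternal and a maternal call at the outset, but if each carrier is missed independently with probability m, that costs 1 − (1 − m)², or roughly 2m, of the true pairs seen in the children.

Collect every gene, known to cause disease or not, where all affected siblings share at least two rare heterozygous coding or splice-region variants. Mark each variant as paternal, maternal, both or neither. Put pairs with one from each parent at the top, but retain those involving a "neither".

For these, examine the whole family's reads regardless of genotype quality, taking particular care beside repeats. A parent whose reads resemble the children's is probably a carrier. Low depth leaves the question open, and the same signal in unrelated people suggests an artifact. Exclude a pair on inheritance only when the reads justify it, then check the rest by Sanger sequencing.

The supporting evidence is thin, so gauge the problem yourself by counting convincing "neither" variants inside and outside repeats. Look for homozygous variants and deletions separately.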